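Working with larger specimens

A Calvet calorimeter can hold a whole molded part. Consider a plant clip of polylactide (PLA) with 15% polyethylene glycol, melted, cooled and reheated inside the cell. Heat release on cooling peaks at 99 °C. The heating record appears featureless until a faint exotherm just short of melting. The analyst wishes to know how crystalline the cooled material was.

Whatever the calorimeter, these features cannot establish that cooling produced α′. The plasticizer extends α formation downward, and a little α′ can develop without a peak during reheating, then convert exothermically. Choosing α′ for everything makes a true 30% look like nearly 40%.

Provisionally assign α to cooling and α′ to later growth. Accumulate the cooling heat per gram of PLA, divide by 45.7 + 0.74T − 0.0011T² J/g (T in °C), and take the largest quotient. Because support across cooling rates is limited, X-ray an identically cooled specimen.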